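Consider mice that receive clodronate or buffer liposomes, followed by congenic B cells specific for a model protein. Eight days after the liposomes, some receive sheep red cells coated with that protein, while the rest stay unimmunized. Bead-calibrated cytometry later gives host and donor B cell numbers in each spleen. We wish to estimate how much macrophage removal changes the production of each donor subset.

Let T be the total B cell pool, d the available donor precursors per B cell, and y the yield of a given subset per precursor. The observed count is then C = T × d × y.

Writing R for the ratio of treated to control values gives R(C) = R(T) × R(d) × R(y).

We want R(y). However, clodronate can cut T drastically, even with eight days allowed for recovery. If R(T) were one fifth and nothing else changed, every subset would fall fivefold, mimicking a general priming failure.

Dividing by T within each spleen gives R(C/T) = R(d) × R(y), which equals R(y) whenever donors track the pool. Hence we compare 100 × subset events ÷ total B cell events, and state R(T) separately. If donors add appreciably to T, we use host B cells instead.

Proportional donor loss is unproven, and results differ from lab to lab, so test it in your unimmunized mice. Equal donor frequencies support R(d) = 1. Equal donor counts mean that T × d is constant, so C is already the right measure. Otherwise, divide C by the corresponding treatment's mean unimmunized donor count.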